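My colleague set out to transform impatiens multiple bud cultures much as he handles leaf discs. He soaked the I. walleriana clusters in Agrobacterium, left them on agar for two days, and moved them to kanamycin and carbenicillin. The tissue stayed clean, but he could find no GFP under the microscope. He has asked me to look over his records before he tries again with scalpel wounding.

Clean, nonfluorescent clusters are what you get when antibiotics arrive before gene transfer has had enough time. This material needs six or seven days with the bacteria, so I would postpone the scalpel. He should co-cultivate for six days at 24°C without light, replacing the agar with filter paper given about 40 µL of inoculation medium in a 100 mm dish. Scant moisture curbs overgrowth for up to ten days, making the extension practical. The timing is not widely confirmed, so he should run short-duration dishes alongside.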